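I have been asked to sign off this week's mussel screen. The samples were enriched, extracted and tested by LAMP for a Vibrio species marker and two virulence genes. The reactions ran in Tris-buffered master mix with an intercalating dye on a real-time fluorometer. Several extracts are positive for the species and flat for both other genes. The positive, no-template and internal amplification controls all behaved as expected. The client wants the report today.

Species-positive samples with negative virulence markers make me pause, so I should think about whether product could be sitting unseen in those tubes.

That happens when LAMP is read with a pH indicator. The reaction has to release enough acid to carry the dye through its transition, and a slow primer set in food extract can amplify without getting there. It can affect a single target, even one that looks fine on purified DNA. With that chemistry, I would want each target validated in spiked mussel, and I would retest negatives for weak or unvalidated targets by qPCR or buffered LAMP.

These runs, however, are already buffered and read by fluorescence. The dye responds to DNA itself, so there is no pH threshold to cross. A flat trace means no detectable product accumulated, and the internal controls argue against substantial inhibition. Opening tubes for a gel would add contamination risk for little gain.

I will apply our usual cutoff time and report those samples as species detected, virulence genes not detected.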